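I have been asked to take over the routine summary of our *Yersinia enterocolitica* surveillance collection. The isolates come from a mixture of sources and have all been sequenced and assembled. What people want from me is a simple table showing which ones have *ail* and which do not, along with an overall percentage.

Before I write "absent" anywhere, I need proof that my search finds this species' *ail*. ABRicate with VFDB at 80% identity and 60% coverage can miss it in every carrier, despite detecting other virulence genes and *Y. pseudotuberculosis ail*. Reference divergence is suspected, and my installation may behave differently. So I'll screen a known *Y. enterocolitica* carrier under identical settings, and a miss will void my negatives. I'll then confirm by annotating with Bakta and aligning candidates to a same-species reference to rule out OmpX. Meanwhile, the table says "undetermined".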